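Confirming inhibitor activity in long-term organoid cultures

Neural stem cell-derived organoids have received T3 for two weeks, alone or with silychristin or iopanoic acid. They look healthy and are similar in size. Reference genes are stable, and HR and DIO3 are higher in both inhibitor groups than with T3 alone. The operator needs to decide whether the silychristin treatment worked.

The usual first move is to replace the silychristin or raise its dose. Hold off, because either inhibitor can elevate these transcripts during chronic T3 exposure. Their direction neither proves nor disproves blockade.

Replace the medium completely, include organoid-free wells, and assay T3 after 72 hours. Calculate the fraction consumed as (organoid-free T3 − culture T3) / organoid-free T3. A clear reduction against T3 alone, often by about half, supports inhibition. Set cutoffs for each line. An unchanged balance of 3,3′-T2 to 3′-T1 then implicates transport, whereas strong 3,3′-T2 predominance implicates deiodination.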